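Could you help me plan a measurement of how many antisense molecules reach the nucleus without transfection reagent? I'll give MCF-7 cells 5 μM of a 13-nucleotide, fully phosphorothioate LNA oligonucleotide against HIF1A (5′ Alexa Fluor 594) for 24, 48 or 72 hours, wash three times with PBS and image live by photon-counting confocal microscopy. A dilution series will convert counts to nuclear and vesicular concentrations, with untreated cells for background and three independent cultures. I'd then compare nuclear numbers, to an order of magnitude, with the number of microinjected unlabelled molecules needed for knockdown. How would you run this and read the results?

I'd first ask whether a molecule in a nucleus gives the same counts as one in my standards. Protein binding can alter brightness, but Alexa Fluor 594 is fairly insensitive to its surroundings, so I'd expect roughly twofold error, well short of tenfold. Phosphorothioates also stick to surfaces, depleting dilute standards and inflating cellular estimates. Low-binding tubes and carrier protein should contain that.

Next, my standards are uniform, whereas the nucleus sits beside bright vesicles. Untreated cells can't correct for their stray light. To change the answer tenfold, it would have to supply about 90% of the nuclear signal. That seems unlikely in central confocal sections well clear of vesicles, and I'd confirm that intensity plateaus towards the nuclear interior.

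Finally, I'm comparing labelled molecules arriving over days with an unlabelled bolus. The dye may alter uptake or potency, and that wouldn't cancel. However, I'm counting what actually arrives, so measuring knockdown with the same conjugate makes altered uptake largely irrelevant. A tenfold potency loss from a terminal dye seems unlikely, and injecting the conjugate would check it.

So I'd run your plan, imaging promptly after washing, with a pinhole near one Airy unit, identical settings for standards and count rates within the detector's linear range. I'd measure nuclear volumes from stacks and HIF1A RNA in matched wells at each time. Each nanomolar in a one-picolitre nucleus represents about 600 molecules, while vesicular concentrations will be underestimates wherever vesicles are smaller than the focal volume. Nuclear counts near the injected requirement, accompanied by knockdown, would mean that nuclear delivery is sufficient to explain the activity. Counts over tenfold higher with little knockdown would suggest that much of the signal represents unavailable material. The comparison should hold to an order of magnitude.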